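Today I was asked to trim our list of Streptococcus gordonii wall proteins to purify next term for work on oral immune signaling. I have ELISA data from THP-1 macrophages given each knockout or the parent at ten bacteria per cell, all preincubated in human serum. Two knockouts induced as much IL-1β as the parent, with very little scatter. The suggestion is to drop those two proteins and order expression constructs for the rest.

Dropping them assumes that the cells held comparable numbers of each strain, and nothing in this spreadsheet tells me that. A deletion can increase ingestion, particularly after serum treatment. If release scales with load, twice the bacteria at half the activity would look normal, however small the scatter.

So the order waits for one more experiment. I'll run the parent and both knockouts with and without serum, plate the inocula, spin the bacteria onto the cells, and allow 30 minutes. After an hour in antibiotics that I've confirmed kill all three, I'll wash, lyse, and plate. Percent uptake is 100 × intracellular CFU / inoculum CFU. Sister wells will give later IL-1β and surviving counts.

Even if more knockout gets in, I can't call that the explanation yet. Bacteria outside cells may drive release, and opsonization can suppress it. I'll therefore titrate the inocula and compare cytokine at matched intracellular loads.

A deficit there keeps the protein on our list. If uptake, survival, and release all match, I can lower its priority, recording no detectable contribution and remembering that redundant stimuli could still hide one.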